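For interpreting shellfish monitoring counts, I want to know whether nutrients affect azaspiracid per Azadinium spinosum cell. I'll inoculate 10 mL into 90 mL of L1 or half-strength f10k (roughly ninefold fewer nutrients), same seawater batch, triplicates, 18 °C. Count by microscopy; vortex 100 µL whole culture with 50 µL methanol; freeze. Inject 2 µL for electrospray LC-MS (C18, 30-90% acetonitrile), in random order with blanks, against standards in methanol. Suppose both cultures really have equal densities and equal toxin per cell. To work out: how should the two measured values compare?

Electrospray response depends on what enters the source alongside the analyte, so the main question is whether the richer medium could suppress or enhance the azaspiracid signal differently. Both samples are two-thirds seawater culture, carrying roughly 0.4 M salt from the same batch. L1 adds about 0.9 mM nitrate, tens of micromolar phosphate, and smaller amounts of EDTA, metals and vitamins. The ninefold nutrient contrast therefore changes total dissolved material by only a few tenths of a percent at most.

A minor component could still matter if it co-eluted with the toxin. However, nitrate, phosphate and metal chelates pass through C18 near the solvent front at 30% acetonitrile, whereas azaspiracids are well retained. The vitamins and any buffer are also polar, and only 2 µL is injected. Cellular lipids are likelier to elute nearby, but equal cell densities should supply broadly similar, small amounts. A meaningful difference would require a retained interferent abundant in just one culture, and nothing in these media suggests one. Random injection order also keeps gradual salt fouling from favouring either group.

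The other concern is calibration. Standards in methanol do not reproduce seawater suppression, incomplete extraction in one-third methanol, or losses to tube walls. These could appreciably bias the absolute toxin per cell. Yet both cultures share the same solvent composition, handling, cell density and toxin concentration, so the bias should be nearly the same factor in each and cancel in their ratio.

The two measured values should therefore agree within ordinary counting and analytical scatter, roughly 10 to 20%, with no systematic difference caused by the medium. The comparison is sound as planned. If the absolute figures are later applied to monitoring counts, they would need a recovery check and matrix-matched calibration, and should be described as total culture toxin per cell, since dissolved toxin is included.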